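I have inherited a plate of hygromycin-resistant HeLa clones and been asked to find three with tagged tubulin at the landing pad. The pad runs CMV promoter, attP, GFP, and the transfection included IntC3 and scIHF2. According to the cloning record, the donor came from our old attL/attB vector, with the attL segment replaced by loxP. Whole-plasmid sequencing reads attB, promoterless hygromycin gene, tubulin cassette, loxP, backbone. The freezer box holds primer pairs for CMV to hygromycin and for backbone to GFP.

Before using these primers, I need to settle where the circle opens. With IntC3, that deserves thought whenever attB and attL share a donor. The enzyme then usually pairs the pad with attL, the backbone lands directly behind the pad promoter, and primers designed for attB entry make good clones look negative.

The parent vector would have raised that concern. However, attL was replaced in the plasmid that actually went into these cells, and the sequencing agrees. Lambda integrase does not recombine loxP, so attB is the only partner on offer. I can use the ordinary attP × attB drawing:

CMV – attR – hygromycin gene – tubulin cassette – loxP – backbone – attL – GFP.

This puts the resistance gene right after CMV, so the selection makes sense. The attL in my drawing is simply a product of the insertion. The existing pairs cover the left and right junctions, and I see no reason to redesign them.

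I will run both with untransfected cells as the negative control, sequence the bands, and take the double positives through our normal internal PCR and copy number checks.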